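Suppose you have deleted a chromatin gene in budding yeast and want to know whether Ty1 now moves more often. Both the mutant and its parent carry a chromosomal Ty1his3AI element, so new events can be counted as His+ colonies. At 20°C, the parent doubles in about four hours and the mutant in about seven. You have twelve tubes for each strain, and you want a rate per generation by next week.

Most of you would grow everything to saturation and plate it together. Insertions are inherited, so surely waiting loses nothing? But the His+ fraction can fall. By early stationary phase, apparent rates can be roughly sixfold lower than in mid-exponential phase, and two strains need not fall equally. A fitness cost of Ty1 activity is the likely cause, though it is unproven.

So harvest while the cells are growing steadily, after equal doublings. Raise starters at 30°C, inoculate at 5,000 cells/mL, and grow at 20°C to a density that pilot curves show is exponential for both, say 10⁷ cells/mL. Doublings equal log2(final/initial viable density), here about eleven. Your parent needs 44 hours and your mutant 77, plus lag, but let measured density decide.

Plate at once on histidine-free and rich media. Do not regrow at 30°C, because new events are suppressed there while the His+ fraction shrinks as cells divide. Divide His+ counts by viable counts, correcting for dilution, and report fluctuation estimates as apparent rates with phase and doublings. Confirm any important difference at a second density.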